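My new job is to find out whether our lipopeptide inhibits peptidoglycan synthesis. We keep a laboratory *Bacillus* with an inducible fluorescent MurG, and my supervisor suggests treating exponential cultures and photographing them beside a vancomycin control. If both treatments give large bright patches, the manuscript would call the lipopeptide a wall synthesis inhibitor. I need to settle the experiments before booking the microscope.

Matching patches would not earn that sentence. In *B. subtilis*, valinomycin makes large MurG foci too, with wall synthesis still running. It clusters fluid membrane domains, and MurG probably moves with them.

What I need most is a GFP-MreB strain. I will treat at an OD600 of 0.3, using a dose that cuts growth by 50–70% without lysis. At 10 and 30 minutes, I will take two frames 30 seconds apart and overlay them. Stationary spots coincide, whereas moving ones shift. Ionophores can clump or detach MreB, so only unclustered spots on the membrane count.

Vancomycin and nisin will be my references for arrest, and valinomycin my reference for continued motion. That culture and its untreated partner need 300 mM KCl. I will also test depolarization with DiSC3(5) and GFP-MinD together, because MinD responds to some other drug effects.

Surviving small MurG foci go in as support only after I can distinguish the references blind. We will claim inhibition if MreB stops, and drop the claim if it keeps moving.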